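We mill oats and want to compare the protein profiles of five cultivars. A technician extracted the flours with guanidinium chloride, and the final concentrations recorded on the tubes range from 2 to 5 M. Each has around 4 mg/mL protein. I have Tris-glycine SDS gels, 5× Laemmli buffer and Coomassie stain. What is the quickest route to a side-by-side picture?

You can load these without desalting, although guanidinium precipitates SDS and can distort an uninterrupted run. Equalize them at 3 M: for volume V at molarity C, add V(3 − C)/5 of 8 M stock to weaker extracts or V(C/3 − 1) of water to stronger ones. Mix 4:1 with your Laemmli buffer, boil, and promptly load equal protein amounts. Hold 80 V until precipitate appears and the dye is inside the stacker. Then disconnect the power, rinse the wells, renew the running buffer, and continue. Despite the deposit, expect readable bands.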